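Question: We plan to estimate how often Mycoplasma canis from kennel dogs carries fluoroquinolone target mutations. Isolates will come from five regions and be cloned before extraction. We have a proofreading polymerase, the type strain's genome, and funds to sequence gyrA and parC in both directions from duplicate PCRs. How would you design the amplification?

Best answer: People usually fret about polymerase errors posing as mutations, but your duplicate reactions will expose those.

I would think harder about letting one reference define the target for a diverse population. A test that recognises one version of something scores other versions as missing, and the total comes out low. Biochemists meet this pattern when they count RNA–DNA hybrids by how much signal the enzyme RNase H removes. Some hybrids with a folded neighbouring strand survive, probably because the fold is so stable, and go uncounted.

Your primers would be the selective reagent, and any divergent gene copy would escape them. You would underestimate mutant frequency despite excellent traces.

This happens in the related M. bovirhinis. Most Japanese isolates examined have parC′, whose protein is only about 76% identical to ParC. The Ser80 change linked to low susceptibility is often confined to it, so prediction takes separate gyrA, parC and parC′ reactions, looking for a GyrA change plus a change in either homolog.

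For your species this is only a suspicion. Before ordering primers, search field-isolate genomes with ParC using tblastn and genetic code 4, keeping weak hits and distinguishing them from GyrA. Give each homolog its own pair. Check your calls against minimum inhibitory concentrations, and sequence the genome of any isolate with an unexplained high value.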